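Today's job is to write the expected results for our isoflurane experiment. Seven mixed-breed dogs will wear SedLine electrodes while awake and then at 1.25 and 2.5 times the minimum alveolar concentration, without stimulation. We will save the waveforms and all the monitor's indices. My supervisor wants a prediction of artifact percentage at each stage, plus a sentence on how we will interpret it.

The tempting prediction is that artifact disappears once movement stops. But SedLine sometimes flags heavily suppressed EEG too. I'll predict moderate artifact awake, almost none with continuous anesthetic EEG, and variable readings at the top dose. There, isoflurane's average may stay below the awake value, although sevoflurane's can far exceed it. That difference is unexplained and the evidence is sparse, so I'll request a pilot. Even a low reading could accompany profound suppression. We'll consult the waveform, suppression ratio and muscle activity before assigning depth or deleting anything.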